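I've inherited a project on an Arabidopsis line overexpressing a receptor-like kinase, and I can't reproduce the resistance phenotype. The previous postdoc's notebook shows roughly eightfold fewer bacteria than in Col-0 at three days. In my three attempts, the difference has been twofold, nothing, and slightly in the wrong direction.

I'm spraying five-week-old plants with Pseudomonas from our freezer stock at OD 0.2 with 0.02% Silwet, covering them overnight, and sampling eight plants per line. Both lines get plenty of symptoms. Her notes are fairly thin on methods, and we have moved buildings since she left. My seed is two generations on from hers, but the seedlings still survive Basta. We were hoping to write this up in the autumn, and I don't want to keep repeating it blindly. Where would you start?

I'd start with a lower inoculum and a check that the transgene is still expressed. OD 0.2 is a common spray dose, but with an overnight cover and heavy symptoms, both lines may be reaching a ceiling by day three. Silencing is nearly as likely, and Basta survival doesn't rule it out, because the marker can stay active while the kinase goes quiet.

Before infecting again, run qPCR or a western on about eight individual plants, alongside her oldest seed if you can find it. If expression has dropped, return to that seed or an independent line.

If expression holds, compare both seed generations with Col-0, spraying at OD 0.02 and 0.2 and syringe infiltrating at 0.0002. Count on days two and three, with a day zero for infiltration. Resistance only at the lower dose or earlier time means you were saturating the assay, while resistance only after spraying suggests an effect on entry. Streak the bacteria fresh and confirm that the strain matches hers. Wild-type DC3000 can hide resistance that a coronatine-deficient mutant reveals, probably by suppressing salicylic acid defenses. That may not hold for your line, so if she might have used the mutant, check by infiltrating both.

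The move is the next suspect, since warmth and high humidity both weaken immunity. Log conditions at shelf height, aiming for 22°C and about 60% humidity when uncovered.

Email her now for the strain, dose, method and raw counts. If her own seed expresses well and still shows nothing, I'd leave the resistance claim out.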